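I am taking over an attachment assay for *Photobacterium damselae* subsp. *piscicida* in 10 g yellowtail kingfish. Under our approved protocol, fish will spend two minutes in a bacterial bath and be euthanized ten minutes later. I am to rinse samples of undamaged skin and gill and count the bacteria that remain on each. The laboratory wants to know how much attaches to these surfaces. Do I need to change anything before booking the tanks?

The step that matters most is matching the exposure to the endpoint, so I should ask whether anything has to get inside these fish.

It would if I were counting deaths. In small kingfish, this bacterium has difficulty passing through skin and mucus, and a two-minute bath leaves many survivors, with no steady rise in mortality from 10⁴ to 10⁷ colony-forming units per mL. For that kind of work, I would get approval for a 1–2 mm tail cut under anesthesia and pick the dose in cut fish.

My samples, however, come off the outer surfaces ten minutes after the bath. Counting attached bacteria requires neither internal infection nor death, so poor entry costs me nothing. A wound would expose tissue that we have no wish to measure, and the extra handling could disturb the mucus that we do want to study.

I will handle the fish gently, keep the timing and rinsing uniform, and include sterile-bath fish for background counts. The protocol stands, and I am booking the tanks for an ordinary bath with intact fish.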